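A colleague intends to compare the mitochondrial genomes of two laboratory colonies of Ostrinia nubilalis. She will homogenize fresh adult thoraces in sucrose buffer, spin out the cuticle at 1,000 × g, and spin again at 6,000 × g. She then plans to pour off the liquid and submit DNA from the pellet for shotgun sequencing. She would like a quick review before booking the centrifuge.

The liquid she plans to pour off is the part she needs. In this preparation, the 6,000 × g pellet is loaded with nuclear DNA, and sequencing it would waste her enrichment work. Pelleting the remaining liquid at 13,000 × g gives a mitochondrial-to-nuclear ratio hundreds of times higher, and she can expect roughly one read in four to be mitochondrial. She should transfer the 6,000 × g supernatant to a clean tube, spin it at 13,000 × g for 10 minutes at 4 °C, and submit DNA from that pellet.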